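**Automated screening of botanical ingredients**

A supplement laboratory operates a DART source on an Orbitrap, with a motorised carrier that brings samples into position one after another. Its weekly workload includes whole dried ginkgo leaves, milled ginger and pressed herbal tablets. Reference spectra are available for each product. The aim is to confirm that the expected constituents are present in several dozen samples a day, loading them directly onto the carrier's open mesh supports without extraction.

Enclose every sample, including the whole leaves, in a folded filter-paper cone. On open mesh, powder can blow into the inlet, while leaves and tablets can suffer heat damage and shed. Deposited material keeps releasing ions, and carryover from a tablet can rival its original signal. High resolution cannot tell which sample an ion came from. Porous paper confines the solid while allowing desorbed compounds to reach the instrument.

1. With gloved hands, fold a 7 cm qualitative cellulose disc (80 g/m²) into quarters and open it as a cone.
2. Load the tip with the amount shown below, and close the cone by clamping alone. Use no adhesive or staples.
3. Mount it in an open-window plastic frame that stays clear of the gas. Leave 3 cm between source outlet and inlet.
4. Program the carrier to pause with the loaded tip on the central gas axis. Fit a height stop to make this position reproducible.
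5. Acquire for 30 seconds in positive mode, using helium at 3 L/min and these initial conditions.

| Material | Load | Gas (°C) | Grid (V) |
|---|---|---|---|
| Leaf | 10 mg | 350 | 50 |
| Powder | 20 mg | 200 | 350 |
| Tablet | Whole | 300 | 350 |

6. Measure a typical sample of each product in triplicate. Tune height and temperature until the faintest target consistently has a signal-to-noise ratio above 3, without exceeding 400 °C or one minute.
7. Include an empty cone for each set of conditions and after intense samples. Examine the interface for particles and the used cones for scorching.

Experience with enclosure is limited to one instrument, so use these blanks and replicates to establish that it works on the carrier before leaving a sequence unattended. Some sensitivity is often lost, especially for minor constituents. Trace analysis and quantification still require extraction followed by LC-MS/MS.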